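T7 expression plasmids are meant to make protein only in bacteria supplied with a special polymerase. Yet a high-copy one can produce useful amounts in E. coli without it, possibly because the cell's own polymerase reads the gene.

Enzymologists face something similar after filtering out an enzyme that interconverts sugars. Traces probably slip through and keep working, making the next enzyme tested seem to consume sugars that it cannot. Each procedure is credited with abolishing an activity that it only reduces.

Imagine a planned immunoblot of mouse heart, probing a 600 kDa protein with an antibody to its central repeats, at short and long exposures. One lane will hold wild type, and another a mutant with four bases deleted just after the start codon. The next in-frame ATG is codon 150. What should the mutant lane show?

Like the plasmid, this gene remains available to be read another way, and a long exposure rewards traces. A faint band is plausible. Skipping 149 codons removes only about 16 kDa, so it would look full length and could be dismissed as spillover or background.

Such frameshifts can leave up to roughly a tenth of normal protein, probably through a downstream start, although other genes may differ. Neither intervening out-of-frame ATGs nor a blank discovery mass spectrometry result rules this out. Run an independent gene deletion, verified to lack the transcript, on the same blot. Regard the band as possibly real unless that null shows it equally.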